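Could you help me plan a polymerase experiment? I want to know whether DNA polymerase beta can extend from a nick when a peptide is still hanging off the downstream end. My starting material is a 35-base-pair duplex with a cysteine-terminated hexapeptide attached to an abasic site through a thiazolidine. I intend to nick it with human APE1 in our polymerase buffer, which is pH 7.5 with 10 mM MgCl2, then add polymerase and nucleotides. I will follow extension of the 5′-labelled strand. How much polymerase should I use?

Secure the nick before choosing a polymerase dose. In your buffer, even micromolar APE1 will leave most of the adduct uncut. Any extension could come from contaminating or regenerated plain abasic sites, which give an identical labelled primer.

1. Anneal just before use, because the adduct reverts faster in duplexes.
2. Incise separately at 30°C in 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Low magnesium is the crucial change, so account for EDTA carryover.
3. Start near 20 nM APE1 with 6 nM duplex. Expect a half-life of roughly a quarter of an hour, but check this for your peptide. Once the rate plateaus, wait longer instead of adding enzyme.
4. Confirm that the adduct band falls faster than in enzyme-free and 10 mM EDTA controls.
5. With a parallel 3′-labelled sample, check that the downstream fragment runs more slowly than the plain abasic product, showing that it retains the peptide.

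Only then raise the magnesium and titrate polymerase, checking that the peptide survives that stage too.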